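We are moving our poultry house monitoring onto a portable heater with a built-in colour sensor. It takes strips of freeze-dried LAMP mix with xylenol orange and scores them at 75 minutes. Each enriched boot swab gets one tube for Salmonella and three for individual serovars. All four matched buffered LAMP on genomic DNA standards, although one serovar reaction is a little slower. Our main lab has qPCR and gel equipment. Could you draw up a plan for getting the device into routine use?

The essential job is to test each tube separately with real boot swab material. Xylenol orange goes yellow only when the pH falls from about 8.5 to below 6.7, and a struggling reaction can amplify without getting there. One primer set may struggle in swab extract despite matching the others on standards. The device would then find Salmonella but miss the serovar.

1. Collect used boot swabs that are negative by qPCR. For each target, inoculate replicates with 1, 10, 100, 1,000 and 10,000 CFU, and keep uninoculated blanks.
2. Enrich and extract them exactly as you will in service.
3. Obtain three results per extract: the sensor's call, a gel of that very tube, and qPCR. Open finished tubes far from where you prepare reactions.
4. Flag every target with a worse limit on the sensor. A ladder from a tube that never turned yellow is a readout failure. If only qPCR detects it, amplification itself is probably poorer. Watch your slow set most closely.
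5. For flagged targets, try 90 minutes, and make up mixes spanning 0.03–0.12 mM dye, since too much dye can mask a small change. Judge these on weak positives and rerun the blanks after each adjustment. Neither remedy is guaranteed.
6. Run farm samples on both the device and qPCR. For each target, sensitivity is the number positive by both divided by all qPCR positives. Give a confidence interval, because a nonsignificant difference on a handful of positives does not show equivalence.
7. In service, whenever the Salmonella tube is positive, send negatives for flagged or unvalidated serovars to qPCR. An empty gel lane is weaker reassurance. Record any you cannot retest as "not detected by colour, unconfirmed".

Targets that equal qPCR in swab material need no routine backup. If the Salmonella tube itself falls short, confirm its negatives too.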